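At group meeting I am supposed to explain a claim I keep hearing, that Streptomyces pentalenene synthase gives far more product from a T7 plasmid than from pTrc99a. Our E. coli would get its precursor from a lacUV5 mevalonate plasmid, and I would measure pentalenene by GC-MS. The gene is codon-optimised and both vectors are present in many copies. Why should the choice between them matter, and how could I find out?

The effect itself I can state firmly. With this kind of pathway, pBbE7a gives about three times as much pentalenene as pTrc99a, and the same holds for epi-isozizaene. Good codons and high copy number don't prevent the shortfall.

The trc construct probably makes too little synthase to keep up with its substrate, farnesyl diphosphate (FPP). The T7 system does make much more epi-isozizaene synthase. But in that case it also raises the early mevalonate enzymes five- to tenfold, so better precursor supply could explain the gain too. Nor can I simply credit the promoter, since the vector, the cloning sites and possibly the host change with it.

So I should reproduce the whole package before taking it apart.

1. I'll clone the synthase under T7 in pBbE7a, a high-copy ColE1 vector, and use DH1(DE3) to supply T7 RNA polymerase.
2. I'll carry the lacUV5 pathway on a medium-copy p15A plasmid.
3. I'll build a trc control with that same host and pathway plasmid.
4. I'll grow both at 37°C in EZ rich medium with 10 g/L glucose, add 0.5 mM IPTG at an OD600 near 0.6, and measure product after 72 hours at 30°C under 20% decane.
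5. I'll then repeat with T7 and trc constructs matched for backbone and ribosome-binding site, measuring soluble synthase and pathway enzymes as well as titre.

If synthase and product rise while the pathway enzymes stay level, that points to a synthase limit. If the pathway enzymes rise too, both explanations stay open.

I should also mention that chamomile α-isocomene synthase gains little, and that the synthase plasmid matters less when the FPP-responsive gadE promoter runs the pathway, although lacUV5/T7 still makes the most pentalenene.

I'll present low synthase as the likely explanation, and adopt the T7 package as soon as it beats my control.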